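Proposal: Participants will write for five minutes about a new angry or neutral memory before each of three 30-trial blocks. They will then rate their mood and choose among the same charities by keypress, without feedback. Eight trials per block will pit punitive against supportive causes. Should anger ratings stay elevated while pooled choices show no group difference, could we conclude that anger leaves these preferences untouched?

Review: The inference depends on the third application of a treatment acting like the first. Many systems respond less as exposure goes on, even while some signs of treatment remain. In zebrafish larvae kept in a kinase inhibitor, the blocked phosphorylation can return despite daily drug replacement, possibly through feedback. A sign that treatment is still present doesn't certify that it is still working.

Your anger ratings could be such a sign. If recall loses its grip on choices, the later blocks would dilute an early effect and you would wrongly report none.

With film clips, ratings can hold up while the choice effect shrinks, and equal allocation over three blocks may sacrifice a third to a half of it. The cause is unknown, and I can only suspect the same of written recall. Pilot with counterbalanced items and examine choices block by block. Unless the difference is stable, place all 24 critical trials after the first memory, and base your conclusion on that preregistered contrast and its confidence interval.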